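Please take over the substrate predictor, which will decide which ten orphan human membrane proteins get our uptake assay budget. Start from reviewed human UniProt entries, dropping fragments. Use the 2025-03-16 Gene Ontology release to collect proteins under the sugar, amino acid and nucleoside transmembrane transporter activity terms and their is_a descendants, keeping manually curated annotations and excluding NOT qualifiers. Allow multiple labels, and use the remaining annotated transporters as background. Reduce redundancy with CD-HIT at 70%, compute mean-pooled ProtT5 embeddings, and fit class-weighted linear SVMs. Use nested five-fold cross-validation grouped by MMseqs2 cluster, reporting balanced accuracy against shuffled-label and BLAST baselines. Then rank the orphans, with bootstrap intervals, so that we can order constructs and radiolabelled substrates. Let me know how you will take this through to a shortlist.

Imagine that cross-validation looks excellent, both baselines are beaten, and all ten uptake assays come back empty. We would first suspect the labels, so could a correctly curated protein land in the wrong class? It could if a link between terms were wrong, since evidence and NOT filters never test those links. Logic takes us only that far. Limited experimental evidence on the 2025-03-16 release indicates that it places glutamate-gated ion channels (GO:0004970) under amino acid transporter activity. Glutamate opens these channels, but inorganic ions pass through them.

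Following descendants is harmless when every contributing term fits the class, and a misplaced branch does limited damage when the organism has only a protein or two annotated there. Humans have 18 ionotropic glutamate receptor genes, perhaps 10–20% of this class as a rough estimate. So coherent a family could be learned well and push channel-like orphans up our list. Other releases may differ, but this is the one we are using.

Before training, we read each contributing term in all three classes, asking whether the substrate crosses the membrane. We remove the GO:0004970 branch, match direct annotations to the remaining terms, and confirm from a family table that the receptors have gone. Then we fit and rank as planned, and order for the top ten.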